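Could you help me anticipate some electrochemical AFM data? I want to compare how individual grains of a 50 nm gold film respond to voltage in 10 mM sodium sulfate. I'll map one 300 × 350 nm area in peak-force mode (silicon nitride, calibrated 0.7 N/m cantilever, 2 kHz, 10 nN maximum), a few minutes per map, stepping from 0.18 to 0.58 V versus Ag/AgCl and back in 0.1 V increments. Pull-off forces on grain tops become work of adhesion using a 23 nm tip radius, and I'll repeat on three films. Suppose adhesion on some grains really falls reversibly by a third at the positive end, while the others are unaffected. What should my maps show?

Peak-force mapping records pull-off at every pixel, and the DMT conversion is W = F/(2πR), so each nanonewton represents about 7 mJ/m² with your tip. Blunting would inflate the apparent adhesion, but it would affect all grains together and would not reverse with voltage. It cannot mimic a selective, reversible fall, and your unaffected grains provide a reference in every map.

You should see responsive grains dim toward 0.58 V, reaching about two-thirds of their starting adhesion, then recover on returning to 0.18 V. Their neighbours should stay steady and the topography unchanged. Expect patches that follow grain outlines, with the same grain-dependent behaviour on all three films.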